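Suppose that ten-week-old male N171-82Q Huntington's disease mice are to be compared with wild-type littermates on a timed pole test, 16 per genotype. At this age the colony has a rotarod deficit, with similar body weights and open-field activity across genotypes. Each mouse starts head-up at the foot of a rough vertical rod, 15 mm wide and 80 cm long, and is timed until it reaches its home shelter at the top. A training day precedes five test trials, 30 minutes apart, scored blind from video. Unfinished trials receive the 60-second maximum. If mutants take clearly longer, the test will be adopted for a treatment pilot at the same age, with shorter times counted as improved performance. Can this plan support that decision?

I first need to know whether the clock leaves room for a difference. Covering 80 cm in 60 seconds requires only about 1.3 cm per second. If a trained mouse climbs at roughly 5 to 10 cm per second, it will finish in 8 to 16 seconds, and a mutant at half that speed will still be well inside the limit. Widespread timeouts would hide partial treatment benefits, but they would require severalfold slowing or outright refusal. I don't expect that with normal open-field activity, and this comparison would reveal it before any pilot began.

Could the mice run out of strength over five trials? They face at most five minutes of effort across two hours, with each rest at least thirty times longer than the climb, so little fatigue should carry over. Tiring within a climb would be part of the impairment being measured. Learning may continue after the training day, but both genotypes get equal practice.

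Next I wonder what else could lengthen the time. Climbing work scales with body mass, and weights are similar. The open-field result argues against general inactivity. Starting head-up removes the turn, and the home shelter gives every mouse the same reason to ascend, so a shorter time does mean more efficient completion. Grip, coordination and willingness will all contribute, but the claim is improved performance, which doesn't require separating them.

That leaves precision. With the mouse as the unit, 16 per genotype gives about 80% power for a difference of one standard deviation, and five trials will damp the occasional hesitation. A much smaller deficit could be missed, but it would make a poor endpoint for a small pilot anyway. The rotarod deficit makes a climbing difference plausible, and adoption depends on actually seeing one. Because the pilot is at the same age, I needn't extrapolate across disease progression.

I think the plan can support the decision. I would run it as written and adopt the test if the mutants are clearly slower.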